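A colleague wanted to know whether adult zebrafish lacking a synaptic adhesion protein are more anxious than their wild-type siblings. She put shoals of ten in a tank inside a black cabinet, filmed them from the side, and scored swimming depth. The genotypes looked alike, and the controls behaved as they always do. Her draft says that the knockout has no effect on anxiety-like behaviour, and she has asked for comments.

That conclusion needs another condition. A cabinet may shelter fish enough to erase even severe bottom-dwelling. Wild types can behave alike inside and outside it, so your controls cannot validate the setup.

Film fresh shoals of both genotypes in the cabinet and uncovered on a table mid-room, keeping the tank and water depth constant. Score all three depth thirds, since enclosure can also reveal surface-dwelling. Then test whether the mutant-minus-wild-type difference changes between settings, with shoals as replicates. Evidence for masking comes from one gene family, and this comparison checks yours.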